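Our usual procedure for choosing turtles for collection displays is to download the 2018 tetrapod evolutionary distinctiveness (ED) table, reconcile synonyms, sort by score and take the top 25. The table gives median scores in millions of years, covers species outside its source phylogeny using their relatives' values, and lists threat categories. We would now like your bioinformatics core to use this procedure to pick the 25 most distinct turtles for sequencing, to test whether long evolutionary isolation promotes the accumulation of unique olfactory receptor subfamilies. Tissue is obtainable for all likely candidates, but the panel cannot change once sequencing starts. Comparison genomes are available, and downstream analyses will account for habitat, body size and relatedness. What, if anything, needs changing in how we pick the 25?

The hypothesis concerns long evolutionary isolation, so the ranking must identify species that have actually experienced it. Tissue availability does not constrain the choice, threat categories do not enter an ED sort, and reconciling synonyms guards against duplicates. That leaves the scores themselves.

Filling gaps with relatives' values makes the table complete, but it also gives some species scores that were never calculated from their own branches. A recently split species can inherit a high value from a distinctive relative, although its very existence means that both have a close sister. The relative's score may then be inflated too, because the source tree omits that sister. Taking medians does not correct either error. How many leading turtles are affected is unknown, but borrowed high scores would land in precisely the part of the list being selected. Findings on whether imputed scores are systematically off are mixed, however.

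Even a directly calculated ED includes more than isolation. It adds a share of every ancestral branch to the species' own terminal branch, so two recently separated members of an old, small clade can both rank highly. They would be expected to share most receptor subfamilies and would largely represent a single episode of isolation.

These features matter little for a display, but here they affect the predictor being tested. Accounting for relatedness later can discount redundant species, and branch lengths can be corrected, but neither step can recover an isolated lineage left out of a fixed panel. Simply deleting imputed entries could also discard true relicts.

The selection should therefore change before sequencing. Use the table only as a generous longlist, and choose the 25 by time since divergence from their nearest living relatives in a current, dated molecular phylogeny. Require sequence-based placement for any candidate whose score was imputed, and treat each recently split cluster as one lineage with one representative.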